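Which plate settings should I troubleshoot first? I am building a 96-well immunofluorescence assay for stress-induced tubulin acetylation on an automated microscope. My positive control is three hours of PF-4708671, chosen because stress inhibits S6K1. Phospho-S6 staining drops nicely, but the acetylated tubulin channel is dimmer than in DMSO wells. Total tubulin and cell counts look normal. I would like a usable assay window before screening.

Your settings may be fine, since dimmer is the expected direction for this compound. Replace the positive control with an mTORC1-suppressing stress that you have verified increases acetylation in your cells.

Such stress leaves S6K1 idle and dephosphorylated at Thr389. PF-4708671 leaves it idle and heavily phosphorylated there. Phospho-S6 staining cannot tell these states apart. One proposed explanation for your signal is that acetylation relies on dephosphorylated S6K1 in the cytoplasm, which the inhibitor depletes.

Devote a plate to a three-hour titration, a time course near 10 µM, matching DMSO wells and stress wells. Subtract background, calculate acetylated over total tubulin per cell, average by well, and divide by the control value. Blot parallel wells for phospho-Thr389 and total S6K1. Drug wells should gain Thr389 phosphorylation as they lose acetylation, and stress wells should do the reverse.

Support for this drug effect is slim, so confirm acetylation on that blot too. You can also image nuclear versus cytoplasmic S6K1 with a validated antibody, although relocation remains an inference.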